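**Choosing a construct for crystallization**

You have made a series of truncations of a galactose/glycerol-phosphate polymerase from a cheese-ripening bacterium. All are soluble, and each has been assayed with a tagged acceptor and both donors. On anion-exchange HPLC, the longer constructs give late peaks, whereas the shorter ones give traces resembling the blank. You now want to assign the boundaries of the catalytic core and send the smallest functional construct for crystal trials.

**Likely problem:** Boundaries drawn from these traces may mark only where the enzyme stops making long chains. A truncation that works slowly, or releases its product often, can resemble the blank. Galactose advances elution and glycerol-phosphate delays it, leaving acceptors with five or more new repeats close to their original position. You could mistake a dispensable region for part of the core.

**Remedy:** Reclassify the constructs by gel before choosing one.

1. Prepare short standards through alternating single transfers with mutants that retain one active transferase domain. Remove the enzyme by filtration after each step. Verify that the standards separate from acceptor on 25% polyacrylamide.
2. Assay each construct at 25–50 nM with 50–250 µM acceptor and 5 mM of each donor, tuning conditions with a full-length time course. Avoid compensating with extra enzyme, which can start chains without acceptor.
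3. Run full-length, enzyme-free, acceptor-free and single-donor controls.
4. Quench, add an equal volume of 2 M sucrose and load the 25% gels, giving unreacted acceptor a lane on each.
5. Scan for fluorescence where possible, then apply Alcian blue and silver. The stain is the proven readout, although very short products may escape it.
6. Accept constructs whose ladder or smear requires acceptor and differs from the acceptor and single-transfer lanes. Take positions from these controls, because both tag and charge influence migration.

**If still uncertain:** Incubate overnight with donors in hundredfold excess and check for late polymer by HPLC. A shift with just the required donor confirms one transfer only.

**Decision:** Send the smallest construct that repeatedly extends the acceptor, and note whether it also makes long chains. Co-elution has been established for just one polymer family and column type, so chromatograph your standards before reusing the old traces.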